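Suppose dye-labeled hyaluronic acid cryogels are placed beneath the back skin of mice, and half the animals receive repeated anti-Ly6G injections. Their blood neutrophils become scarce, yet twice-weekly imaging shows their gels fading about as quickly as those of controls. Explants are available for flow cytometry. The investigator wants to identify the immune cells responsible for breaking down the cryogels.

Start with an illustrative model. Let N be the implant neutrophil count and q the oxidant output per cell. Suppose degradation saturates with oxidant supply:

rate = V × Nq / (K + Nq).

Here V is the maximum rate and K is the supply giving half that rate. Depletion replaces N with fN, where f is the depleted explant count divided by the control count. Measure f early and near the control half-life, including intracellular Ly6G staining.

If fNq still greatly exceeds K, the rate stays near V. Thus depletion can do almost nothing even when neutrophils do all the work, and their role remains unresolved. An informative test must push Nq toward zero.

First, remove q by using gp91phox-deficient mice, with controls matched for sex and background. Second, remove and restore N through irradiation and stem cell transplantation, sampling gels during the plateau and at the onset of loss. Hydrolytic oxidized alginate should degrade regardless of irradiation.

Blocked degradation, plus resumption as neutrophils arrive, supports a key role for functional neutrophils. Saturation is only a plausible explanation, and establishing specificity requires neutrophil-restricted deletion or rescue.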